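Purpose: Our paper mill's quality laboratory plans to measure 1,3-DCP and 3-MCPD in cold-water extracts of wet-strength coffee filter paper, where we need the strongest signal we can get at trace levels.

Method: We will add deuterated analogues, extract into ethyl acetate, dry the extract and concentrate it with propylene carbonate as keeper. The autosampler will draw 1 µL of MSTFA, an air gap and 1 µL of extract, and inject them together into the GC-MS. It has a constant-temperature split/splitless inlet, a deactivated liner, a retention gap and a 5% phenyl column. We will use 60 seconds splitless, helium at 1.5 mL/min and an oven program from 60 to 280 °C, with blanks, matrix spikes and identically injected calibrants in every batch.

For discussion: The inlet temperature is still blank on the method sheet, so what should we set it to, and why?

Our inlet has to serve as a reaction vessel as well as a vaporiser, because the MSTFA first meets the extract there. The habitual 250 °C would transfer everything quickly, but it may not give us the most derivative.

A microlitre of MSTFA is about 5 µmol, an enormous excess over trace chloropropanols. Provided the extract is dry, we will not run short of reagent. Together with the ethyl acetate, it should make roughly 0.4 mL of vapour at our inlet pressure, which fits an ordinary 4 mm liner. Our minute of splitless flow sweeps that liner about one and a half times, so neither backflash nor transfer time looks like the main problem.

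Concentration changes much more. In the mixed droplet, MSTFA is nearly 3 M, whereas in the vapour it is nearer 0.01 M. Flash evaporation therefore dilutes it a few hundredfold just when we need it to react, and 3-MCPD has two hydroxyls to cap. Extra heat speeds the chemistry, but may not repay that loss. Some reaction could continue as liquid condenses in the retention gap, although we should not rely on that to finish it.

How cool must the liner be, then, to keep the reagent in that droplet? MSTFA boils near 130 °C, well below either analyte or the keeper. Even at 180 °C, it would probably evaporate and be swept away while the alcohols were still waiting to react. That argues for staying below its boiling point, with enough warmth left to drive the reaction. The silyl ethers need not boil to reach the column, since helium can strip trace amounts at much lower temperatures, although too cold an inlet would leave some behind when the split opens.

We should enter 100 °C as our starting value. Results with cool inlets are mixed between laboratories, so we need to check it on our instrument. We should inject one spiked extract in replicate at 70, 100, 130, 180 and 250 °C and choose by the absolute area and precision of the weaker derivative, because ratios to the deuterated analogues would hide any loss. We should also run a blank after the highest standard, since keeper and residues may accumulate in a cool liner.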